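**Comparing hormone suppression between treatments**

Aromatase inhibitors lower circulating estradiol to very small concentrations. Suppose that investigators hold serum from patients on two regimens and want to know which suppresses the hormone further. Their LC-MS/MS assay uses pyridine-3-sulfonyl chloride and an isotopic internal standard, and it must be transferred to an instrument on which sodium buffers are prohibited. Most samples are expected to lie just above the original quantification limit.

The regimens can be distinguished only if those samples remain quantifiable. Derivatize with quinuclidine free base in acetonitrile, which should preserve the yield obtained in carbonate. The customary catalyst, DMAP, suits the activated aryl fluoride MPDNP-F but sacrifices over half the product here, and about a third with dansyl chloride. Both groups could then fall below the limit, despite the internal standard. Because supporting evidence is sparse, first confirm that equal spikes give similar absolute areas with quinuclidine and carbonate after identical desalting. Then establish the limit in serum.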